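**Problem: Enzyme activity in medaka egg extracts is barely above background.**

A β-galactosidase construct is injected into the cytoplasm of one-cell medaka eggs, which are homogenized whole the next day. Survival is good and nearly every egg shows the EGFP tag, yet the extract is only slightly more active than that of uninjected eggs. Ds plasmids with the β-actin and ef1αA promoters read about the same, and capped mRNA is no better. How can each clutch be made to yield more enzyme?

**Likely cause:** The injection site is limiting yield. Cytoplasmic injection is customary in medaka because little material crosses from yolk to embryo, but your extract also collects protein made outside the embryo.

**Remedy:** Inject the ef1αA plasmid into the yolk, and expect about 3.5 times the activity per unit of total protein. Both choices matter. Although the three constructs perform alike in the cytoplasm, β-actin loses a little in yolk and mRNA gains only a little.

1. Use the ef1αA Ds plasmid, keeping the fluorescent tag if the enzyme tolerates it.
2. Prepare 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA. Doubling the DNA kills more eggs without adding expression, and the effect of leaving out Ac is unknown.
3. Seat one-cell eggs in wells in any orientation. Place the needle tip inside the yolk and deliver 2–4 nL.
4. Inject about a quarter more eggs than usual, since roughly a third will die. The gain per injected egg should still be about threefold.
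5. Incubate at 28°C and collect at one day, before activity declines.
6. Select the fluorescent eggs. Almost all survivors should glow, mainly in the yolk, which is the intended pattern.
7. Homogenize them with their yolk, starting at 40 eggs per 50 µL of buffer. Clear the extract and assay the supernatant beside an uninjected control.

**Confirming the fix:** The evidence is limited to one reporter and one strain, so check the gain with your enzyme. Try each construct at both sites before discarding any, and judge by lysate activity, because the percentage of glowing eggs stays high even when yield is poor. If eggs are scarce, compare activity per positive egg × survival fraction × positive fraction.

**Exceptions:** Continue injecting the cytoplasm for germline work or expression in embryonic tissues.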